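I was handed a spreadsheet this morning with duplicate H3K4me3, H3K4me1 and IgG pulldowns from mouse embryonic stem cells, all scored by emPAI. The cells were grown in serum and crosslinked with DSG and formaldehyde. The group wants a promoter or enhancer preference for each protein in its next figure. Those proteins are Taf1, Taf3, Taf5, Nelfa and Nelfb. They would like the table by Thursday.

Can I just take the larger score? Each pulldown tells me about the marks on all the fragments a protein sits on. That becomes misleading when the protein spreads around repressed promoters, where H3K4me3 and H3K4me1 can be about equally scarce. Polycomb subunits then come out nearly tied, and PRC2 tends to get an enhancer label it does not deserve.

So I should read the names first. Three are TFIID subunits and two are NELF subunits. None belongs to PRC1 or PRC2, and both complexes concentrate close to the start sites of transcribed genes. Active promoters are rich in H3K4me3, so the fragments these proteins occupy should represent their binding sites well. The ordinary comparison suits this list.

I will average the duplicates and retain proteins at least fivefold above IgG. I will then call promoter where H3K4me3 is higher and enhancer where H3K4me1 is higher, with the ratio in the next column. A close result would be marked ambiguous, as in any such table. Otherwise, the calls can go into the figure as they stand.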